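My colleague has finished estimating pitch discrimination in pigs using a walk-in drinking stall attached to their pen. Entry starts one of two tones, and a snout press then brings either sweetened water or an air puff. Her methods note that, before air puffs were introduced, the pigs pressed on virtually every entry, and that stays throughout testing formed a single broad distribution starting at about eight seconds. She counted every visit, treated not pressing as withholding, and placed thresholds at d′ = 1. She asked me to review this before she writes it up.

Her analysis is appropriate. Counting every visit becomes misleading when animals often dart into a station and out again with no apparent interest in drinking. Those entries are scored as false alarms on the safe tone, reducing d′ and exaggerating the threshold. The signs are many responseless visits even before punishment, and a separate peak of very short stays.

Neither sign is present here. The pigs pressed almost whenever they entered until they had a reason not to, and their stays have no brief peak. There is thus no basis for a duration cutoff. Imposing one would lose valid trials, possibly including those on which a pig recognised the punished tone and backed out.

The standard calculation can stand. For each pig and frequency difference, (visits without a press + 0.5)/(visits + 1) gives H for punished visits and F for safe visits on the same days. Sensitivity is z(H) − z(F), where z is the standard normal quantile. I told her to write up the thresholds from all visits as planned.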